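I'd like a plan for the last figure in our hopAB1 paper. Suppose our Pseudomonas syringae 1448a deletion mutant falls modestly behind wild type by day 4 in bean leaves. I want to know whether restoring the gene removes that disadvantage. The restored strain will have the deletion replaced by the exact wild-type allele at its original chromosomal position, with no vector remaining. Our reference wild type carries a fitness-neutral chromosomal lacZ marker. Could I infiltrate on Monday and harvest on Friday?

Yes, Friday is fine. Rescue lags behind the defect in bean competitions when a subtle effector mutant gets its gene back on a plasmid, probably because of altered dosage or expression, or the cost of the vector. Your strain will have the gene in its normal place, at its normal copy number and under its normal control, with no vector to carry. None of those causes applies, so test it when the defect is visible.

1. On Monday, suspend fresh cultures of the reference, the deletion mutant and the restored strain in 10 mM MgCl2 at matching densities.

2. Prepare two 1:1 mixtures, one of reference and deletion mutant and one of reference and restored strain. Dilute each to 5×10^4 cfu/ml.

3. Plate both inocula on medium containing X-gal. Blue colonies are the reference and white colonies are the test strain, so white divided by blue gives the input ratio.

4. Infiltrate 200 µl into a leaf on each of three plants per mixture, and outline the infiltrated areas.

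5. On Friday, punch five 10-mm discs from each area and homogenize them in 1 ml of 10 mM MgCl2. Spread serial dilutions on X-gal plates and count both colours once the colonies have grown.

6. Divide each leaf's white-to-blue ratio by the input ratio to obtain its competitive index.

7. Repeat the experiment with fresh cultures and plants. Using log-transformed indices, compare the two test strains with each other and with zero, which corresponds to an index of 1.

If the deletion causes the disadvantage, the mutant's index will be below 1 and the restored strain's will be close to 1 and significantly higher. Take that day 4 result as showing that restoring the locus removes the defect, and use it for your figure.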